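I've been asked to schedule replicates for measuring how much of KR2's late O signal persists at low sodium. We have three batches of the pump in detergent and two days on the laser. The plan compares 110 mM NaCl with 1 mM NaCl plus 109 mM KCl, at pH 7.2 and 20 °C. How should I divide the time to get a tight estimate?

Before counting flashes, I notice that my only reference is made by adding a lot of something else. If a substitute has activity of its own, the contrast shrinks, and replication just makes the wrong number more precise. I remember that PIR3.5, the supposedly inactive partner of a kinase inhibitor, can kill more leukaemia cells than the inhibitor does in certain lines. Nobody knows why, and it takes a solvent-only sample to show how active that control is.

My substitute is potassium, which KR2 can pump weakly. At neutral pH, 1 mM sodium gives barely any O, so a small signal in KCl probably comes from potassium. I could spend two days measuring it and credit it all to residual sodium. Other labs' findings are mixed, so I need to test our own protein.

I'll run each batch in three buffers, adding 1 mM sodium with 109 mM N-methyl-D-glucamine, a cation that isn't transported, at the same pH and ionic strength. Most of the averaging goes to the two weak signals. If KCl gives the larger one, I'll use the last afternoon to titrate potassium at fixed sodium. My estimate will come from the potassium-free buffer, and if it is zero I won't infer proton pumping, because O amplitude can vary independently of transport.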